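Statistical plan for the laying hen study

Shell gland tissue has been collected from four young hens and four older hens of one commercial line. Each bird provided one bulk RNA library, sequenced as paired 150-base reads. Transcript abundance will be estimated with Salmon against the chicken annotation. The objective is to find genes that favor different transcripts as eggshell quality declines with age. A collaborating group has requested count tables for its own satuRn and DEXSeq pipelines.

Because reads matching multiple isoforms make estimated counts noisier, Salmon will generate Gibbs resamples. After catchSalmon import, we will keep two labeled tables, `catch$counts` and `catch$counts / catch$annotation$Overdispersion`.

The primary analysis will take the divided table through DGEList, filterByExpr, normLibSizes, glmQLFit and diffSplice (edgeR 4.6 or newer), specifying gene identifiers and the age coefficient. We will report t-tests and gene-level Simes P-values from topSplice. At four birds per group, this should provide much more power than satuRn while keeping false discoveries controlled.

One table cannot serve both of the collaborators' pipelines. DEXSeq will receive divided counts, for gene-level testing only. satuRn will receive raw estimates, because division brings more false positives into its top results. An empty satuRn list will not count as evidence against change. DRIMSeq is excluded because it remains too liberal on either table.

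These choices derive from mouse-based simulations, and other groups' findings are inconsistent. Before reporting, we will check that division raises the prior degrees of freedom and brings ambiguous transcripts onto the dispersion trend.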